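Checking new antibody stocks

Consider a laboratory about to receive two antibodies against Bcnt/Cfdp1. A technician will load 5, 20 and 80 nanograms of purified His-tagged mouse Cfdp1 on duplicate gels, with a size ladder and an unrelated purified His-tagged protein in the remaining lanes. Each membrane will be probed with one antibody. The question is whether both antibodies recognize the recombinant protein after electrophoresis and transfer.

The sample lanes here contain purified protein of known identity. No cell lysate is being loaded, and nobody has to choose among endogenous bands.

That choice is where Cfdp1 blots can go wrong. In mammalian lysate, two antibodies can show a signal around 50 kDa, close to the tagged standard, that is likely to belong to another protein. Assigning an endogenous band therefore takes a verified knockdown and antibodies against unrelated regions. The present experiment asks only about recognition, for which a tagged standard is exactly the right material.

Proceed in the ordinary way. Stain the membranes to confirm transfer, block them, and apply each antibody at its recommended dilution, followed by the appropriate secondary antibody. Look for a band at the position of the purified protein that strengthens as the load rises. The unrelated tagged protein should give no signal, showing that the antibody is not simply binding the tag. No knockdown is needed for this purpose. If an antibody gives that pattern, record that it recognizes recombinant mouse Cfdp1 on a Western blot.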